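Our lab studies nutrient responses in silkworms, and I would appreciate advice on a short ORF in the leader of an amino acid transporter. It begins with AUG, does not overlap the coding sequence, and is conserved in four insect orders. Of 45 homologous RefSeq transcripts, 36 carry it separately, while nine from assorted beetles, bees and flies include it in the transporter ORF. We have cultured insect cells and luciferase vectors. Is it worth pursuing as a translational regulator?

It may well be, and your first job is to establish what known insect regulators look like in the same search. Scattered fusions alone cannot show that you have a misannotated N-terminus. In plants, authentic regulatory upstream ORFs can appear fused about a quarter of the time, across distant groups.

Your fused fraction is 9/(9 + 36), or 0.20. That passes the plant cutoff of 0.3, but do not assume the cutoff transfers. Calculate the same fraction for experimentally supported insect regulators, using the same database release and at least ten transcripts each, and choose a threshold that keeps them. If few are available, treat it as provisional.

Unless your candidate clearly exceeds that threshold, regard it as unresolved and continue. Look for median pairwise Ka/Ks below 0.5, with one sequence per order, and inspect annotated isoforms. Then frameshift the conserved region in a luciferase leader, restoring the frame before the stop. Divide control-normalized activity by normalized reporter mRNA. An increase over the native leader supports sequence-dependent repression. Try several nutrient conditions, because one negative result cannot exclude regulation.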